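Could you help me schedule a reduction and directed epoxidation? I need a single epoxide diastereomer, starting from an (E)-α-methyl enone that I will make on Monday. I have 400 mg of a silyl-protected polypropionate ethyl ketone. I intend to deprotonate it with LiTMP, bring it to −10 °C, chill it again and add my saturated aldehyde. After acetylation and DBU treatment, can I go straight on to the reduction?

Change Monday's deprotonation first. Enolization above −30 °C risks roughly 25% Z enone, which would become unwanted epoxide diastereomers. Chilling again will not reliably undo that, and neither will DBU.

Add LiTMP (2 equivalents) at −78 °C, wait 30 minutes, then hold at an internal −50 °C for 20 minutes. Return to −78 °C for the aldehyde and continue as intended. Precedent is narrow, so take a small portion through elimination and integrate its crude β-vinyl signals, with E normally downfield. Separate any Z before reducing.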